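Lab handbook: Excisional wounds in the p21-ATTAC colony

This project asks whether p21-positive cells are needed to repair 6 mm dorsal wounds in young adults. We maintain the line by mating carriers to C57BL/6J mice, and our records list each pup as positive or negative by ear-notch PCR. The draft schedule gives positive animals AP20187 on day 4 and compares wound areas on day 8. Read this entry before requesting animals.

Change both the breeding and the schedule, because each favors finding nothing.

1. **Establish zygosity.** Our wild-type matings produce only heterozygous carriers, in which a single 2 mg/kg dose may leave healing unchanged, probably through insufficient caspase. Intercross them and type the offspring by genomic qPCR, since our routine PCR cannot count copies. Calculate ΔCt as transgene Ct minus reference-gene Ct, then subtract a known heterozygote's ΔCt to get ΔΔCt. Homozygotes give a 2^(−ΔΔCt) near two.

2. **Breed homozygotes for both arms.** Expect a quarter from two heterozygotes, half from a homozygote and a heterozygote, and all from two homozygotes. Sixteen animals therefore require about 64, 32 or 16 pups, respectively.

3. **Give 2 mg/kg AP20187 or vehicle shortly before wounding.** Stored mRNA supplies p21 protein within 1.5–3 hours, and day 4 misses the period when these cells matter most. Include drug-treated wild types to detect off-target effects, and test timing with a separate day 3 cohort.

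4. **Make days 1–3 the primary comparison.** A day 8 endpoint can miss an early delay. Photograph daily, normalize to day 0 area, and measure epidermal tongue length in early sections.

5. **Verify depletion at about 24 hours.** Stain for p21 protein, because intact skin already holds the transcript. Score dermis apart from epidermis, where keratinocytes may persist, and attribute effects only to depleted populations.

6. **Confirm without the transgene.** Compare the p21 inhibitor UC2288 at 10 mg/kg on days 0–2 with days 3–5.

7. **Treat heterozygous nulls without verified depletion as inconclusive.** Repeat that regimen in homozygotes, ideally beside heterozygotes, before altering its schedule.

Support for the copy-number effect is thin, and findings elsewhere are mixed, so let our own depletion counts decide. Heterozygotes might respond to higher or repeated doses, and the early window may not extend to aged skin, chronic wounds or p16-positive cells.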